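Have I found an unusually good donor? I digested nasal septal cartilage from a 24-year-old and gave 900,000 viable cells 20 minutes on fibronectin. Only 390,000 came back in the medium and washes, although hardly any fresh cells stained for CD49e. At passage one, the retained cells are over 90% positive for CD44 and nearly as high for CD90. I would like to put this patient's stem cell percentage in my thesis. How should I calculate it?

Numbers like these arise because many ordinary septal cells bind fibronectin, and culture then raises CD44 and CD90 whether cells were selected or not. Scarce CD49e does not imply scarce binding. Other integrins may do the job, or digestion may have impaired detection.

You can therefore calculate only attachment: (900,000 − 390,000) ÷ 900,000, or 57%. Confirm that under the microscope next time, since subtraction includes handling losses. About half is unremarkable for septum, even though articular cartilage gives nearer a tenth and progenitors are nearer a hundredth.

With your next donors, culture attached, unattached and unsorted cells in parallel, staining them fresh and at the same passage. Expect much the same marker positivity and growth. Measure glycosaminoglycan in three-dimensional culture, where selection has yet to show a benefit over unsorted cells. Add collagen I and II measurements and three-lineage differentiation, because accounts conflict on collagen and on whether unattached cells are multipotent.

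This picture rests on limited evidence, and other groups' findings vary, so your own comparison matters. To claim progenitors, clone at low density and show prolonged proliferation.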